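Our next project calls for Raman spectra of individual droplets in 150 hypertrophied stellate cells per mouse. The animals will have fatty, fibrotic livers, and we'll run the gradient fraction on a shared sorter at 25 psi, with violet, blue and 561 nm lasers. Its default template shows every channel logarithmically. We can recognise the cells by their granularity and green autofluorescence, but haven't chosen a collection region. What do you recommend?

Be careful about using the trait that identifies a population to rank its members. The most exaggerated examples may owe their appearance to something going wrong, and a compressed display can hide the boundary between them and the rest.

Granularity is that trait for you. At its upper end, green stellate cells are mostly opaque after sorting, and their fluorescence fills the cytoplasm. Nobody has established why, though damage seems likely. A region drawn there would send you to the Raman microscope with plenty of bright cells and few droplets to aim at.

Use the template to remove debris and doublets, then switch side scatter to linear and leave green logarithmic. Prefer scatter from the 561 nm laser, to avoid any contribution from droplet fluorescence excited at 488 nm. Split the green-bright cells into a middle and an upper band, and check 100–200 from each by phase contrast and fluorescence. Collect the middle one, closing it off where opaque cells start to prevail.

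About one cell in two will be usable, with wide variation between preparations. Allow 300–450 events per mouse, plus extra for handling losses, and record from visibly intact cells that day, since the opaque share grows in culture.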